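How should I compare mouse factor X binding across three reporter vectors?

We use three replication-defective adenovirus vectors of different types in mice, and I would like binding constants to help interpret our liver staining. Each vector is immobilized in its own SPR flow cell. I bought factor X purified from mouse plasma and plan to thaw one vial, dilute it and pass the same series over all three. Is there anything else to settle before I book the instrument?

Each sensorgram records what everything in your vial does to that surface, and factor X (FX) purified from plasma can carry traces of the active protease factor Xa. Xa disturbs measurements with some adenovirus types and spares others, so using one vial does not guarantee a fair comparison. A clean gel cannot exclude it.

Treat the FX for all three vectors as follows.

1. Add GGACK, a covalent Xa inhibitor, to 125 µM and leave it on ice for 30 minutes. FX binds hexon through its Gla domain, which is unaffected.
2. Dialyze at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, to remove free inhibitor.
3. Remeasure the protein concentration, then inject at least four concentrations, duplicating one.
4. Subtract reference and blank signals, and report KD = koff/kon only if a global 1:1 model fits.

This advice rests on practical observation, and the error's size and direction are unknown. You can check your mouse stock by comparing inhibited and mock-treated portions on fresh surfaces of each vector.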